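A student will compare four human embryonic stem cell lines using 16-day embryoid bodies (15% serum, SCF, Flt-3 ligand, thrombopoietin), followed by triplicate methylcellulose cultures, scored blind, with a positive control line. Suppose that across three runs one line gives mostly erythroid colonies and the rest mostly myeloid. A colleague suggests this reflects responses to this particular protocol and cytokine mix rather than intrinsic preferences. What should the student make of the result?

For the protocol to create a false difference between lines, it would have to be applied differently to them, or the difference would have to be chance variation between cultures. Here all four lines receive the same serum, cytokines and 16 days of differentiation. Blind scoring guards against observer bias, the positive control shows that the assay works, and the same line stands out in three runs, which makes a stray culture effect unlikely.

The colleague may well be right that the lines respond differently to these signals, but a consistent difference in response to identical signals is itself a property of the lines. Lineage preference is always measured under some set of conditions. A second protocol would be needed only to claim that the preference holds however the cells are differentiated.

The student should report the colony proportions for each run, state the conditions, and conclude that the lines really differ: under this protocol, one is reproducibly biased towards erythroid output and the other three towards myeloid output.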